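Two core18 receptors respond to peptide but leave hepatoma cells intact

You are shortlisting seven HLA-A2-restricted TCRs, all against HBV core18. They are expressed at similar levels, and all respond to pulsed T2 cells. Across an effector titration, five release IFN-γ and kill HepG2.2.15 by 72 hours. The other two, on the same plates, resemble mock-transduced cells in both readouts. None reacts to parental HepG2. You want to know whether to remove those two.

Check first whether any receptor against the same epitope recognizes this target antigen-specifically. Five of yours do, so HepG2.2.15 is validated for core18 and you can remove the two nonresponders.

A silent coculture is ambiguous when nothing shows that the line presents the epitope adequately. That can happen with envelope S172, where HepG2.2.15 may fail to activate receptors that work on cells with more antigen or a different background. Such a case calls for additional targets. Here, all seven receptors recognize one peptide, and the responders show that it is displayed on these very plates. No extra cell lines are needed for this decision.

Continue with the usual selection.

1. Make sure the effector ratios were calculated from TCR-positive cells. Similar expression and intact peptide responses already argue against failed transduction.
2. Record the two receptors as failing to recognize endogenous core18 on a validated target. They might respond to a larger antigen dose, but that would not make them preferable to the other five.
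3. Keep the five responders, which have also passed the parental HepG2 control.
4. Rank them by peptide titration, cytokine release and killing at low effector numbers. CD8 curves often lie close together, so repeat the functional tests in purified, transduced CD4 cells to identify coreceptor-independent receptors. Multimer staining can overstate or understate their performance.
5. Take the best onto infected, differentiated HepaRG cells with HLA-A2 introduced. Withdraw hydrocortisone as the T cells go in, and harvest after roughly two days, because the cultures cope poorly with the altered medium.
6. Assay IFN-γ, ALT release, HBeAg and viral DNA. Express DNA per well, since dividing T cells inflate the denominator of a per-cell measure.

The resulting shortlist supports further development, although cell lines cannot establish what patients' hepatocytes present.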